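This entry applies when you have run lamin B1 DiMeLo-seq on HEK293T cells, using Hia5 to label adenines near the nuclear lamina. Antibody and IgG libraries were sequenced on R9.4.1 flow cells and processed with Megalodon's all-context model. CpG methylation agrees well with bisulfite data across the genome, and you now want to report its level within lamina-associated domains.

**Likely fault:** Added 6mA alters the current at nearby CpGs, making this model unreliable in the very domains you want to measure. Sparsely labelled DNA elsewhere keeps overall agreement high.

**Fix:** Replace the CpG calls with those from Nanopolish or nanoHiMe, whose hidden Markov models tolerate 6mA. After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. Accept log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, discarding the rest.

Score 6mA separately with nanoHiMe over roughly 50-bp windows. Begin at a stringent log-likelihood ratio of 32, then adjust it to trade sensitivity against antibody-to-IgG enrichment within the domains. Match the outputs by read identifier and position.

**Confirmation:** Repeat the bisulfite comparison for lamina-associated domains and the remaining genome separately. Include the mean signed difference, since correlation cannot distinguish overcalling from undercalling.

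**Scope:** Evidence for this fault is limited to one Megalodon model on R9.4.1, so apply the same regional check to any other setup.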